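When two ingredients of a measurement push it in opposite directions, both can change greatly while the result barely moves. Immunologists meet this when depleting dendritic cells from inflamed mouse lungs. Conventional members of this immune cell family decline while inflammatory members accumulate, leaving the family's count nearly intact. Only counting each subset reveals that the treatment worked. We ask imaging users to remember this with requests like the following.

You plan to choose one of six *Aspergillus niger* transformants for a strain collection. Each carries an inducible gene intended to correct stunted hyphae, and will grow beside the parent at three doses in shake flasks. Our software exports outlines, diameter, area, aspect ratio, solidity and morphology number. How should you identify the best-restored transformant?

One of those outputs is built from the others, and so can hide a tug of war among them. Morphology number, approximately (solidity/aspect ratio)^1.5, corresponds to the family count, and its two terms to the subsets. A pellet with aspect ratio 1.40 and solidity 0.91 scores 0.52, as does a rounder one at 1.20 and 0.78. Sorting on that column could cost you a good transformant.

Incomplete rescue can produce such pairs, because tufts of normal hyphae lower solidity just as the pellet rounds up. The evidence covers only one gene, so check your strains by plotting each output separately. Calculate pelleted percentage as 100 × pellet area / total fungal area. Rank transformants by closeness to the parent, at matching doses, in that percentage, diameter and aspect ratio. Before penalising one for low solidity, book microscope time and see whether its ragged edge is healthy new growth.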